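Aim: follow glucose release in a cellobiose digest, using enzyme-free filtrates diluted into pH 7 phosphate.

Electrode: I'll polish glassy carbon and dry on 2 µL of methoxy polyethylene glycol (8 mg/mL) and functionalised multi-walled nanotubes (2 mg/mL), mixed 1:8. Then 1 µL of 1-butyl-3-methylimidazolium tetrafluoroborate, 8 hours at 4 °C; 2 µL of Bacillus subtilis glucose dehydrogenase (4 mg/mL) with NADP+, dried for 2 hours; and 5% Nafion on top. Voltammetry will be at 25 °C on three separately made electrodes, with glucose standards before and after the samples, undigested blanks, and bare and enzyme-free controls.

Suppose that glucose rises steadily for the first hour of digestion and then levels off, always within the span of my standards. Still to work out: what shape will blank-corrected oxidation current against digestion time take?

Think of what the dehydrogenase goes through. It lands on nanotubes, polymer and ionic liquid, dries for two hours, meets the Nafion solvent and then rehydrates in neutral phosphate. Some molecules may unfold or lose their subunit contacts along the way. However, the survivors face standards and samples in the same state, and you are measuring glucose rather than the properties of the native protein. Partial damage lowers sensitivity. To change your curve, it would have to abolish the response or progress substantially during the run, and your bracketing standards would reveal either. They would also reveal any gradual loss of NADP+ from the film.

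Once in a sample, the enzyme meets glucose and leftover cellobiose. The digestive enzyme has been removed, so waiting filtrates release no more glucose, and the anomers have time to equilibrate in phosphate. A weak response to cellobiose is possible, which would make the undigested blank slightly overcorrect later samples. But cellobiose falls in proportion to the glucose released, so this would mainly shrink the curve. Erasing the rise would require one cellobiose to give as much signal as two glucoses, which is implausible for this enzyme.

You should see blank-corrected oxidation current start near zero, rise through the first hour and then level off, as the NADPH generated follows the glucose concentration. The rise will be approximately straight wherever your calibration is linear. Since the samples stay within your standards, the plateau reflects the end of net glucose release.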